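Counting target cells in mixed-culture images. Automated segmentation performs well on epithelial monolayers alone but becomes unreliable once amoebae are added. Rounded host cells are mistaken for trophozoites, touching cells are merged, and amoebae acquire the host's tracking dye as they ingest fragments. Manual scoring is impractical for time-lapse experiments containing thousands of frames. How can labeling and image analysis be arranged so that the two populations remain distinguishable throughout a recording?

Give the host cells a nuclear label and count nuclei, while marking the amoebae with their own color. Stable H2B-mCherry works well because nuclei stay separate when cells touch or round up, and amoebae nibbling live cells take mainly membrane and cytoplasm. If transduction is impractical, use Hoechst 33342 at about 0.2 µg/mL, washed out beforehand, with minimal illumination.

Label amoebae with about 5 µM CellTracker Green for 30 minutes, wash well, and confirm that killing is unaffected. Add a far-red death dye such as DRAQ7, and image every 30 to 60 seconds.

Segment nuclei with StarDist and amoebae with Cellpose, retrained on a few dozen corrected coculture frames, then link objects in TrackMate. Assign identity over whole tracks, so a green cell remains an amoeba whatever it eats. Exclude red fragments by size, and score a nucleus as ingested only when it travels inside an amoeba for several frames. Record deaths cumulatively against the starting count, listing disappearances separately because cells also detach.

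Validate against about 20 separate hand-scored frames, including late, crowded ones. If tracking still fails, lower the amoeba density or simply count intact, DRAQ7-negative nuclei per frame. Always capture each field before adding amoebae, which gives you an unambiguous denominator.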